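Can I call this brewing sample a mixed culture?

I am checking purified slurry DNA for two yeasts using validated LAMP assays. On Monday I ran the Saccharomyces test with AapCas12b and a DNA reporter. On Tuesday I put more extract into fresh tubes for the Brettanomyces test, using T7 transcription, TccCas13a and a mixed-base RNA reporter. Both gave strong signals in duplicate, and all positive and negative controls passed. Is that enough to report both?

Yes. Apply each assay's normal cutoff and report DNA from both yeasts.

A double positive needs more scrutiny when these enzymes work in one tube, because target-activated AapCas12b can cleave the mixed-base RNA reporter and imitate Cas13a. Reports of that interference are inconsistent, so should you ever combine the tests, check whether Saccharomyces DNA alone raises the RNA signal.

Tuesday's fresh tubes contained no Cas12b, however, so it cannot explain your Brettanomyces result. Your existing controls are appropriate, and you can keep using the same enzymes and reporters.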